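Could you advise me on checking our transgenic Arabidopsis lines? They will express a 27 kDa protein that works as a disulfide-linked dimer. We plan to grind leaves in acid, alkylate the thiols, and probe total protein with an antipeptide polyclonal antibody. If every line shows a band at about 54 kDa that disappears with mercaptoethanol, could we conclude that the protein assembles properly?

Most people would worry about disulfides forming during grinding, but your acid extraction and alkylation take care of that.

My concern is that identity would rest on one size in a complicated mixture. Anything else of that size is added to the expected product, and a control can miss it if the control also removes the false signal. In DNA mismatch repair assays, unrepaired molecules nicked on both strands yield the same fragments as repaired ones, yet tubes lacking the nicking machinery look clean.

Your dimer would run with the Rubisco large subunit, the dominant leaf protein, and your reduced lane could be that falsely clean tube. You might keep lines that assemble nothing.

Omitting reductant can increase nonspecific antibody signal at Rubisco. This rests on little evidence, its mechanism is unknown, and your antibody may differ. Even so, treat a band there that appears only in unreduced lanes as Rubisco until shown otherwise.

Run untransformed leaves lacking your protein beside the lines, equally loaded and without reductant. If they show the band, it cannot certify assembly. Also overlay the signal on a total protein stain, and check whether the 27 kDa band weakens as the upper one appears. Claim a dimer only from signal that depends on your protein.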